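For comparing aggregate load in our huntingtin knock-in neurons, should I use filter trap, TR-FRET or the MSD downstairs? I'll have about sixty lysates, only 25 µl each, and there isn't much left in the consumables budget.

I'd use TR-FRET, provided you can get a labelled pair such as 4C9/MW8. It is cheap per well, and triplicates need only 15 µl.

1. Test a dilution series of pooled knock-in lysate against wild type to confirm signal and find the linear range. Check that your allele carries the human proline-rich region, which 4C9 needs.
2. Match protein concentrations and avoid hard clearing spins, which pellet aggregates.
3. Combine 5 µl lysate with 5 µl antibody mix in one white low-volume 384-well plate, using about 1 ng donor and 10 ng acceptor per well. Seal and read after overnight incubation at 4 °C.

MSD is better if the pilot signal is weak, since capturing aggregates and washing away background can make it far more sensitive. The gain in lysates is uncertain, so try your pool first. It also wins if downstairs has spare plates and you'd otherwise be buying conjugates. Filter trap is cheapest, but probably needs more lysate than you have.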